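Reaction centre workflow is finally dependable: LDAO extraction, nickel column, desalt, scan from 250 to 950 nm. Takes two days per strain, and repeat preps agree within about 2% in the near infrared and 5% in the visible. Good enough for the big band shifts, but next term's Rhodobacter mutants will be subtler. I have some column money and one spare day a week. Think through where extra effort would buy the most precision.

I'd spend the money on size exclusion after the nickel column, replacing the desalt. Worse agreement in the visible suggests variable scattering or contaminating pigment, and a Superdex 200 or similar column removes aggregates and much of the loose pigment while exchanging the buffer, for about an extra hour per sample.

Before buying, use one spare day to measure three dilutions of one prep, refilling the cuvette each time, and overlay your old difference spectra. If the dilutions also differ by 5%, fix clarification, blanking and cuvette placement first. Between preps, a smooth slope means scattering, a feature near 410 nm suggests cytochrome, and structure at 450 to 550 nm means carotenoid. Carotenoid variation that survives the column calls for tighter control of culture aeration and harvest time.

The cheapest near-infrared gain is controlling the special pair's oxidation state, since partial bleaching lowers the 865 nm band. Add about 1 mM ascorbate, dark-adapt for five minutes and fix the temperature and LDAO concentration. Take your 280/802 nm purity ratio before adding ascorbate, aiming for about 1.2 to 1.3.

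Use the remaining days for three or four independent cultures per mutant, each with wild type alongside, and compare fitted band positions. If overlapping bands are the real limit, borrow a 77 K cryostat. Anion exchange is the better purchase only if gels show persistent protein contaminants.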